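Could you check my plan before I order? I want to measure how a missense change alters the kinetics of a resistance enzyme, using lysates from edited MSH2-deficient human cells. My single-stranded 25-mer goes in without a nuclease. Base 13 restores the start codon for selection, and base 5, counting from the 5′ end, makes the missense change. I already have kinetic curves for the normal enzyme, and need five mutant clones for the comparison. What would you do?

Put three phosphorothioate linkages directly after the missense base, at 5–6, 6–7 and 7–8, keeping that base DNA and base 13 a locked nucleic acid. Otherwise an endonuclease apparently removes the 5′ arm, and most resistant clones will give you normal enzyme kinetics. Placement is crucial, because terminal protection cannot stop an internal cut, and a block further inward leaves vulnerable bonds beside your mutation. Evidence covers only one mouse locus, so check retention against a plain oligo. Sequence about ten protected clones, keep spares, and assay only confirmed mutants.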